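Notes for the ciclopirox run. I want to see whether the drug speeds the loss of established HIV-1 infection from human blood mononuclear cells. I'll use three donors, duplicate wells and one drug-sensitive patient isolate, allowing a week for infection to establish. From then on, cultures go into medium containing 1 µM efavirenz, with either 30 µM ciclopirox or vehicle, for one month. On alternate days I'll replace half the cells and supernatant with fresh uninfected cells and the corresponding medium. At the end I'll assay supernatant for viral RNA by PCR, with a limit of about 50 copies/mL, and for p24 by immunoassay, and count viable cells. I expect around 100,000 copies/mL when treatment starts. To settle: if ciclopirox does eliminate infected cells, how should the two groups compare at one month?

Both groups will probably be undetectable at one month, even if ciclopirox works. Could the feeding schedule alone clear the cultures? Fifteen halvings dilute roughly 30,000-fold, taking 100,000 copies/mL to about 3 and crossing the detection limit around day 22. Infected cells keep releasing virus, but they are also being discarded and dying, while efavirenz blocks new infections. Unless they proliferate substantially, vehicle wells will lose their RNA and p24 too.

I'll therefore change medium without discarding cells, sample at every feed during the first two weeks, and compare decay rates. Cell-associated HIV DNA and viable counts will help distinguish selective loss of infected cells from suppressed production or general toxicity.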